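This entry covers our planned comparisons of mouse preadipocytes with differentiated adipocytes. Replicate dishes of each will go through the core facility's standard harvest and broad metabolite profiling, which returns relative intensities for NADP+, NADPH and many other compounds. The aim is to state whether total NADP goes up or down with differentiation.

1. Hold the profile's direction as provisional. Untargeted profiling can reverse it despite replicates and controls. The evidence is one cancer cell case of unknown cause, so check our adipocytes directly.
2. Grow fresh dishes of both groups, since reinjection cannot undo harvest or extraction. Five each is workable.
3. Wash twice with PBS, skip trypsin, and quench on dry ice, because the cofactors are labile. Use acidified 2:2:1 acetonitrile:methanol:water with 15N5-ADP as internal standard.
4. Promptly adjust to pH 8 with 2 M ammonium bicarbonate (3 volumes per 22 of extract), because acid destroys NADPH. Freeze-thaw and sonicate three times, then centrifuge, keeping extracts on ice.
5. Measure each form by targeted LC-MS against calibration curves, so that the amounts can be added. Normalize both assays to cell number to make them comparable.
6. If they conflict, spike both groups with each form at extraction to test recovery.
7. Report an agreed direction. For a conflict, report the targeted result and the discrepancy, but claim neither direction if unequal recovery could explain that result.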